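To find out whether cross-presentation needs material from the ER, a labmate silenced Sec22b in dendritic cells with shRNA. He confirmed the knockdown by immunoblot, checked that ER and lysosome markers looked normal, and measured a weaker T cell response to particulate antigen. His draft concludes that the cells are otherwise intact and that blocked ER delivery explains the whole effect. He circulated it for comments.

Measure IRAP (insulin-regulated aminopeptidase) and syntaxin 6 against residual Sec22b in individual cells. Co-stain knockdown and control cultures, image them identically without saturation, and plot the mean intensities. Your present stains cannot show that the cells are otherwise intact, because the storage endosomes bearing these two proteins can all but disappear unnoticed. Without IRAP, phagosomes mature faster and cross-presentation suffers even when ER proteins arrive. If both markers track Sec22b downward, your draft must allow a second possible cause. That link remains unproven, so also test whether hairpin-resistant Sec22b restores endosomes and presentation.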